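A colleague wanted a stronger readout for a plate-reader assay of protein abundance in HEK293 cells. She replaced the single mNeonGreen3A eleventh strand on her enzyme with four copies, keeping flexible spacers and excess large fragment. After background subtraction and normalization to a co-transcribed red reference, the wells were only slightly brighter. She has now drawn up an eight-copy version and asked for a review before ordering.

Each well's reading sums the barrels that actually assemble, so unavailable strands contribute nothing. Native mNeonGreen3A repeats are suspected of clumping together, and doubling them again is unlikely to help much. She should instead drop the last three residues, an aspartate and two methionines, from all copies. Next she should cap each with one or two aspartates, trying both designs with and without tyrosine at position 12. Those candidates belong on a plate as four-copy arrays beside her current construct, judged by normalized brightness. Testing them singly could miss the very fault she needs to fix.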